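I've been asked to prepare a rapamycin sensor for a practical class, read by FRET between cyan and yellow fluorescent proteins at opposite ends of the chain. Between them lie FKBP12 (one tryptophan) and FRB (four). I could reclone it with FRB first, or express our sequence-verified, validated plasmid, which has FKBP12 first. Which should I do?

An error in an inherited plasmid isn't a concern, since this one has been sequenced.

Two labels, with the tryptophan-poor domain leading, do remind me of a weak quench-release design. Where signal depends on contact, the label's neighbours matter. In those sensors I'd use one N-terminal dye followed by FRB, since a linker dye may add quenching that binding never lifts.

But that requires exposed dyes that can touch tryptophans or each other. My chromophores are enclosed in protein barrels, out of reach of either domain's tryptophans. The signal comes from energy transfer over nanometres, which needs both labels. Counting tryptophans therefore gives me no reason to reclone. I'll express the existing plasmid and measure the yellow-to-cyan emission ratio as usual.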